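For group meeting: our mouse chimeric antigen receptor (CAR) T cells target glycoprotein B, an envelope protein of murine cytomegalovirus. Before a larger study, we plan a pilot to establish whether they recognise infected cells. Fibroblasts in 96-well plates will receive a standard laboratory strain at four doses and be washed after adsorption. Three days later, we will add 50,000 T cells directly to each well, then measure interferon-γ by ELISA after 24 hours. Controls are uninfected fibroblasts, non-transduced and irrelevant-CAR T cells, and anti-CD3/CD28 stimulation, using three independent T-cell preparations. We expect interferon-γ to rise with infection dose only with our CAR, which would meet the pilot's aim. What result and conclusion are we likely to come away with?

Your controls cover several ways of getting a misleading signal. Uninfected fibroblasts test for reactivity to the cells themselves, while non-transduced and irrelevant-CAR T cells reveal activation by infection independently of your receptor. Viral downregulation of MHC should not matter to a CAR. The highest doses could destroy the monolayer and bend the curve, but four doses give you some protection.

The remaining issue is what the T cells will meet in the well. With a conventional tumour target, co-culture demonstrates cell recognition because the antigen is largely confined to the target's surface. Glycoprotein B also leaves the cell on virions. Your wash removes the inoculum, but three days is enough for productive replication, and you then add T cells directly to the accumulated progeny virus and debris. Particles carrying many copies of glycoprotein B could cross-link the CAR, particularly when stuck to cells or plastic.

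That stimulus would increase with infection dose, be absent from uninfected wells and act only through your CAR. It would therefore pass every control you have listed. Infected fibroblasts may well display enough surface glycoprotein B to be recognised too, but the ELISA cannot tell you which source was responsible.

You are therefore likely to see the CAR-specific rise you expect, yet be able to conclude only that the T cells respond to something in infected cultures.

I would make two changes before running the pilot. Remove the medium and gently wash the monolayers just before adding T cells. That clears what has accumulated, but the fibroblasts will go on releasing virus throughout the 24 hours with your T cells. The second change must therefore show what a full day's exposure to particles can do when no infected cell is present.

Take the medium you removed, clear it of cells, and leave it on 50,000 T cells for the same 24 hours in wells without fibroblasts. Do this at each infection dose, with your CAR and both control populations. With no monolayer to infect, the virus cannot create new fibroblast targets and blur the comparison. Since production may still be climbing on day four, compare viral genome counts by qPCR to check that these wells hold at least as much virus as the co-cultures finish with.

I can't predict from the design how strongly free particles will trigger your receptor, which is why it needs measuring. If the medium alone gives a similar CAR-specific signal, released material could explain your result, and cell recognition remains unresolved. Don't subtract one value from the other, because the stimuli may not add. If the medium does little while the washed infected cells stimulate strongly, you have good support for cell recognition and can move on to the larger study.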